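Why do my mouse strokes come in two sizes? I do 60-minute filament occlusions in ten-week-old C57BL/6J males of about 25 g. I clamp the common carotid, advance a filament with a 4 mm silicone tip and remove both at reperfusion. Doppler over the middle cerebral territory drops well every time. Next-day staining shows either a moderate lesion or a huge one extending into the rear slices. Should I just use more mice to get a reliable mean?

More mice will not remove the likely cause. Look at the hippocampus and thalamus in those rear slices. If they are infarcted, you have probably cut off the posterior cerebral artery too. It lacks a basilar connection in about one C57BL/6 mouse in two, so clamping the carotid can starve it and make the lesion around twice as large. Your probe is watching a different territory.

You need three changes at once.

1. Stop clamping the common carotid, and leave the internal carotid unclamped too. Work through the external carotid stump, controlling bleeding with suture tension.
2. Put a releasable tie on the pterygopalatine artery for the hour of occlusion. Otherwise, collateral flow keeps the infarcts inconsistent.
3. Buy 0.23 mm filaments with 1.5 mm coatings. Your current tip can plug the posterior artery's origin even without the clamp.

Aim for a Doppler drop above 80%, and check the tip position and tie if you miss it. Not every lab sees the same benefit, so confirm that the rear slices are spared in a small batch before choosing your sample size.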